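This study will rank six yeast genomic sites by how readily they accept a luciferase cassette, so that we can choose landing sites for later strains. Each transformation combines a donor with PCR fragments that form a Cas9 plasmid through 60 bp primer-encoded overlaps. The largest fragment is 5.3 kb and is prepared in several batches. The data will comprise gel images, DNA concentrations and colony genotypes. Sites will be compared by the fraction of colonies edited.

These fractions arise from plasmid assembly followed by editing. Long amplicons can lack terminal overlaps despite normal bands, yielding Cas9-free colonies that make a good site look poor. Before transformation, we will therefore re-amplify every purified, diluted fragment batch using roughly 20-nucleotide primers matching its outermost bases, since tailed primers would repair the defect. Batches that fail while an assembled plasmid amplifies and a blank stays negative will be remade with another polymerase, even a less accurate one, and retested. Because supporting evidence is limited, we will also check plasmid junctions in unedited colonies before ranking.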